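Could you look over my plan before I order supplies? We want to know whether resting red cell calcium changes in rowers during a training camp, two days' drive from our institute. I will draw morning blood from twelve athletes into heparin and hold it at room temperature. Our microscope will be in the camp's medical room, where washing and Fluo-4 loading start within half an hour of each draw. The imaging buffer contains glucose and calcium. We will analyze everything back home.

Room-temperature heparin is the usual choice, and its weakness appears when blood travels for one to three days. The warm cells use up glucose, lose ATP and become permeable to calcium, which lifts the resting signal. That is when citrate-phosphate-dextrose-adenine (CPDA) and transport at 4°C are worth arranging.

Your microscope is at the camp, however, and processing starts within half an hour. Only the image files make the long journey. Fresh cells give similar baselines in heparin and CPDA, so order the heparin and carry on.

Fill each tube to its stated volume, mix gently and keep the interval before washing consistent. Use the same loading time, equilibration time, temperature and microscope settings at every session. Subtract background, then express each rower's fluorescence relative to their first morning. Treat the athlete as the unit of replication, and describe the changes as relative signals.

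If you later decide to send blood home, revisit the handling. Reports on shipping conditions do not all agree, so you would need to check chilled CPDA samples against the same athletes' fresh readings over the full delay.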